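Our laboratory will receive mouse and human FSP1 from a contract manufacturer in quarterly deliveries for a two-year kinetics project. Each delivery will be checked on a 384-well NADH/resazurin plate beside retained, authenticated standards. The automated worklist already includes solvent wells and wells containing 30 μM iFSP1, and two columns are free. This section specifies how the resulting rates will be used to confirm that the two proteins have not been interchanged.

Most analysts would flag any inhibited "mouse" vial as a swap. However, iFSP1 is human-specific only in the cellular sense, and it inhibits isolated mouse enzyme with an IC50 around 13 μM, versus 0.33 μM for human. At 30 μM, our unvalidated starting limits will therefore be 15–50% activity remaining for mouse and at most 10% for human, counted as supporting evidence only. The spare columns will carry the deciding dose, near 2 μM, where mouse should keep most activity and human little. Repeated dose-response curves of our standards, in this same assay, will fix that dose and the final limits.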